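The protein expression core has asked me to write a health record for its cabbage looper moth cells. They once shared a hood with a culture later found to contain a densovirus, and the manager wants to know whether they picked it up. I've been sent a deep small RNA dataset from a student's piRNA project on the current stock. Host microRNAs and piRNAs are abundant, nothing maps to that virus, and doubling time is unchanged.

What did the student actually measure? The dataset lists short RNAs that these cells generate, and a virus appears there only if its RNA gets processed. In mosquito cultures, a densovirus can persist without leaving that trace, even though another infected stock of the line is full of viral piRNAs. The evidence is slim and I can't assume a rate for moth cells, but I have no assurance that they would reveal this virus either. Good host reads, greater depth and steady growth can't supply that assurance. The record stays at "undetermined" until I have amplified directly from the core's own cells.

First I need a fresh pellet for total RNA and another for DNA. I'll choose primer pairs for two well-separated parts of the viral genome, plus a moth ribosomal protein gene to show that the sample amplifies. Each run gets a positive template and a no-template tube.

Next I'll divide the RNA three ways, leaving one share alone, digesting one with DNase and digesting one with RNase. Each goes through random-primed cDNA synthesis, with and without reverse transcriptase, and then PCR. This matters because carried-over viral DNA could pass for expression. A DNase-resistant band that needs reverse transcription points to transcripts. An RNase-resistant band points to DNA, and PCR on the second pellet will check that.

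Then I'll see whether the two viral targets agree, since a piece of virus lodged in a chromosome can amplify too. If any viral reads turn up later, I'll map the 18–23 nt and 24–32 nt classes by strand and coordinate. A 21-nt peak on both strands would suggest cleavage of double-stranded RNA. Localized antisense piRNAs would make me suspect integration and test beyond that segment.

Finally, I'll give the manager one field for the small RNA findings and another for infection. Confirmed amplification makes the second field positive, whatever the first says. If the viral reactions are blank and every control behaves, I'll write "virus not detected."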